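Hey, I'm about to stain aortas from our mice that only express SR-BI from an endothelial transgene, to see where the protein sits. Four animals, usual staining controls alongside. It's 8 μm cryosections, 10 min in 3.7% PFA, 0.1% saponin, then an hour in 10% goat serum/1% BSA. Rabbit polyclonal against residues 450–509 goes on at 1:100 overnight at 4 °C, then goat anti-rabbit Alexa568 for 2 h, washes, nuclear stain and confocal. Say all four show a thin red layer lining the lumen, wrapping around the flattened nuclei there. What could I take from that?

The main thing that could mimic a thin luminal line is the internal elastic lamina, which autofluoresces just beneath the endothelium. However, it is wavy, resembles the deeper laminae and doesn't wrap around nuclei, and your brief fixation should add little background. Nonspecific antibody binding would have to favour those same cells while leaving your controls clean. That is unlikely, although SR-BI-null aorta without the transgene is the decisive control for a polyclonal.

I also considered the saponin, because residues 450–509 largely cover the cytoplasmic tail and saponin permeabilisation can reverse on washing. Here, freezing and sectioning have already opened the cells, and poor access would weaken the signal rather than create this pattern. The goat serum and BSA suit your secondary, and an anti-rabbit antibody largely avoids trouble from endogenous mouse IgG.

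With clean controls, you can conclude that the transgene produces SR-BI protein in the aortic endothelium, as intended. Signal above and below the nuclei is compatible with both luminal and abluminal pools. However, the cytoplasm there is about as thin as the confocal resolution limit, so assigning it to particular membranes or vesicles would need super-resolution or immuno-electron microscopy.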